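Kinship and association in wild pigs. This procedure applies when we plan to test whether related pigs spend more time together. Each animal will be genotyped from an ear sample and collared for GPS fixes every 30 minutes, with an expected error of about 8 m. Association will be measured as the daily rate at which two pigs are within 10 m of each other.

1. Calculate and save each pair's rate from the raw fixes, because later steps need this baseline.
2. Fit a continuous-time correlated random walk to each pig and predict positions every minute, since fixes miss encounters between them.
3. Score each half-hour as 1 if any minute shows contact and 0 otherwise, so the rates share a scale.
4. Count pairs gained, lost, increased and decreased. This step matters most. In at least one wild pig population, interpolation finds more contacting pairs yet lowers rates between some group-mates. Because group-mates are often relatives, this could distort the kinship effect.
5. Rescore a few declining high-contact pairs with identical fixes, timestamps, threshold, time tolerance and daily denominator, since unequal rules could create a deficit.
6. Check each raw contact's window for a predicted contact. If nearly all survive, scoring or aggregation was responsible, so use the consistently scored interpolated rates.
7. Where losses persist, neither rate is known to be better. Fit the kinship model to each and report both slopes.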